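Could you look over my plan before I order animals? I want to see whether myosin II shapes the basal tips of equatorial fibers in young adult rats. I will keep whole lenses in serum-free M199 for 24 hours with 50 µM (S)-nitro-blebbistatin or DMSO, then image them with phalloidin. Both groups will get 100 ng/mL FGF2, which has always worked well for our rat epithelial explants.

Lower both doses. Intact mouse lenses need only about 1 ng/mL FGF2. Even 5–25 ng/mL further suppresses protrusions and tightens packing, so your differentiation dose could hide the drug's effect.

These amounts are not established for rats. First culture lenses in vehicle with 0, 0.5, 1 and 5 ng/mL. Choose whichever best matches freshly fixed rat lenses, checking both the youngest tips and the lamellipodia behind them.

Then titrate nitro-blebbistatin in that medium, starting at 40 µM and staying below toxicity. Mouse fibers already look abnormal at 50 µM.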